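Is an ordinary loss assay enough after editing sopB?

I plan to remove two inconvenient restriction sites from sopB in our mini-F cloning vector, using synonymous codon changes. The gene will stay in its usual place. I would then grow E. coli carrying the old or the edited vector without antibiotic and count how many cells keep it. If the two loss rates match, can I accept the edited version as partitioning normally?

Yes, compare the two vectors just as you propose, and take matching rates at face value.

A reassuring loss rate misleads when it is used to judge an altered partition protein. In E. coli mini-F, SopB variants that are poor at stimulating the SopA ATPase add little loss at their native locus, although they raise loss hundreds of times when sopAB is expressed from a second plasmid at about ten times the normal level.

Your changes are synonymous, so both vectors make the same SopB and there is no weakened protein to overlook. What remains to be learned is whether the edited DNA makes the vector less stable, for instance by changing expression. Measuring loss of that very vector answers this directly.

Grow three independent cultures of each with selection, dilute into antibiotic-free medium and sample at intervals, keeping track of generations. Plate on LB, replica-plate to selective agar and calculate loss per generation from the decline in the resistant fraction. If the rates agree, adopt the edited vector for your cloning.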